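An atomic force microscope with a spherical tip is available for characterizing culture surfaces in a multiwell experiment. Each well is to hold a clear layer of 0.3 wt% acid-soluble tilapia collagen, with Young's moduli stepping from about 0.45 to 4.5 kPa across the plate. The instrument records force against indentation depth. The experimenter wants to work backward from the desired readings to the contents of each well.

For shallow indentation δ by a sphere of radius R, force is F = (4/3)E√R δ^(3/2)/(1 − ν²). Taking Poisson's ratio ν as 0.5 gives E ≈ 3G′, so the targets correspond to shear storage moduli of 150–1,500 Pa.

The tip deforms the same network that a rheometer would. When EDC and NHS gel acidic collagen without neutralizing buffer, fibrils are suppressed and force reflects chemical crosslinks. These are too sparse for stability at 10 mM EDC, while stiffness approaches a ceiling past 100 mM. Hence the wells should span 22–100 mM.

Predictable steps also require a regular dose response. Set NHS to 0.1 times EDC in every well, since the habitual 0.5 sacrifices linearity whichever instrument reads the gel.

Mix on ice at uniform salt, cast layers about 1.5 mm deep, set overnight at 25 °C, and exchange PBS six times at 40-minute intervals.

The conversion is approximate, and the doses derive from one laboratory's bulk rheometry. Indent 22, 50 and 100 mM wells at 37 °C first, then interpolate piecewise for the rest.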